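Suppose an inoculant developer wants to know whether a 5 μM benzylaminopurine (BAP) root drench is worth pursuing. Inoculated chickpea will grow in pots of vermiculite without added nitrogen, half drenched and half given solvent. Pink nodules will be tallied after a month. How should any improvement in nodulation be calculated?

A pink tally arises from two sources: P = I + U, where I counts pink infected nodules and U counts uninfected, BAP-induced pseudonodules, which on visual evidence also mature pink. Thus P can rise without more infection. Drenched, uninoculated pots reveal whether U contributes.

Separating the terms requires toluidine blue sections, where infected nodules show large, dark purple cells. If k of n randomly sampled structures show these, a plant bearing N structures has roughly N × k/n infected nodules, although accuracy on mixed roots remains undetermined. Wherever U contributes, judge the drench by this estimate.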